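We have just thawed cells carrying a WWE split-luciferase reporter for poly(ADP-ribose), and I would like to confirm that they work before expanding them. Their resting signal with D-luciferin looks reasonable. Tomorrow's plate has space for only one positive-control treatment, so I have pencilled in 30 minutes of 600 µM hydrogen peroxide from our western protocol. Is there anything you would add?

Change that to 50 µM, or 25 µM for extra headroom. The reporter's response grows from around 12.5 to 50 µM, but stronger treatment suppresses its light. Your western dose could persuade you to discard good cells.

If possible, squeeze in identically treated cells carrying the nonbinding WWE R163A version. Divide each line's treated average by its vehicle average. Only the sensor should rise, and losses in both mean readout interference.

That ceiling may not transfer between cell lines, so follow a disappointing result with a twofold series spanning about 3–200 µM.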